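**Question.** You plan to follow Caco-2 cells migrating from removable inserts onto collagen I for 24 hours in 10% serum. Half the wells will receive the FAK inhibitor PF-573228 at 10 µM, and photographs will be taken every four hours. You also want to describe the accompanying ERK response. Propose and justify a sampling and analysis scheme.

**Model answer.** The experiment applies a prolonged block to one part of an interconnected system. Such systems adjust, so an output may fall, recover or exceed its original level, and one sample cannot distinguish these histories.

With FAK blocked and ERK as the output, testing only for a decrease would record an increase as "no effect". Sampling only at the end would leave its onset unknown.

An increase is a real prospect. In Caco-2 cells this inhibitor can elevate phospho-ERK at one hour and still at 24, despite reduced FAK phosphorylation and migration. Other systems give mixed results, so the direction must be determined in these cultures.

I would lyse treated and vehicle wells at both times and blot phospho-ERK, FAK-pY397 and both totals. Fold change is phospho/total in treated cells divided by phospho/total in time-matched vehicle. I would choose replicate numbers from pilot variability, use two-sided tests, and judge inhibition by pY397.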